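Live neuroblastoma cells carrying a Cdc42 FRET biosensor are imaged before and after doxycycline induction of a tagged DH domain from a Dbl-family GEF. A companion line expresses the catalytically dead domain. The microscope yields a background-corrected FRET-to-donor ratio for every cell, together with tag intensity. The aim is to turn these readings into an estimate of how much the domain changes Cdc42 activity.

The sensor responds to exchange regardless of which GEF performs it. Let B be the ratio change caused by induction and imaging alone, and C the contribution of the fragment's catalysis.

A third term is needed because active non-muscle myosin II suppresses endogenous GEFs through their DH domains. Either fragment can compete for myosin, apparently releasing those enzymes. Call their contribution R. With matched expression, growth factors and timing, and roughly additive responses, the changes are:

Wild-type = B + R + C

Dead = B + R

Subtracting one from the other leaves C and silently discards R. A tag-only line is therefore required to supply B:

Total effect = wild-type − tag-only

R = dead − tag-only

A positive R suggests noncatalytic activation without identifying its source. To test for release, immunoprecipitate endogenous GEF by a region outside DH and look for reduced myosin IIB per GEF. Published support is sparse and conflicting, so estimate R in your own line. It may be negligible where little GEF is bound to myosin.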